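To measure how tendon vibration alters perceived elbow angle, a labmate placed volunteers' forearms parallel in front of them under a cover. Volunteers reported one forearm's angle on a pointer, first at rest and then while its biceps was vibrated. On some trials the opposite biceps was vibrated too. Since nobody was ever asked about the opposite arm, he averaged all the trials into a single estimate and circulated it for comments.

This average mixes two different conditions. Asking about one arm does not stop the brain from using the other, and with parallel forearms the second vibrator takes about 2–3°, roughly a fifth, off the extension illusion.

He should separate the trials and calculate each person's one-arm illusion minus their two-arm illusion. He should then repeat both conditions with the opposite forearm turned outward about 90°, keeping its elevation unchanged. The gap should mostly close, making that the better posture for studying one arm. The expected size is tentative, so he should report his own differences.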